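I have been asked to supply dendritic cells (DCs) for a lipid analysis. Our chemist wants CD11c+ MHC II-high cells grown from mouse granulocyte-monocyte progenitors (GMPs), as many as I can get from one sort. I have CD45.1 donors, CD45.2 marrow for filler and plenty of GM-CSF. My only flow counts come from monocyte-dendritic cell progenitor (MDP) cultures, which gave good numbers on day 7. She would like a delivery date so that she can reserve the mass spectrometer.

My day 7 counts cannot set this date, because timing depends on the starting progenitor. MDP-derived DCs peak by about then, but GMP-derived DCs peak after the second week. GMPs appear to pass through several intermediate stages, so waiting until day 9 would still leave her short. Doubling the input or adding extra GM-CSF is unlikely to hurry them.

I will plan for 21 days and offer her days 16–21 provisionally. Each well of a 24-well plate gets 1,000 GMPs and 50,000 filler cells, and I will replace half the medium with fresh GM-CSF medium every three to four days.

That schedule rests on one laboratory's work, so I should first count pilot wells on days 7, 14, 17 and 21. I will multiply live cells by the donor fraction and by the DC fraction among donor cells, then book the day with the largest product.

At harvest I will pipette gently, leave the adherent macrophages behind and sort live CD45.1+ CD11c+ MHC II-high cells. I expect most to carry CD32b.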